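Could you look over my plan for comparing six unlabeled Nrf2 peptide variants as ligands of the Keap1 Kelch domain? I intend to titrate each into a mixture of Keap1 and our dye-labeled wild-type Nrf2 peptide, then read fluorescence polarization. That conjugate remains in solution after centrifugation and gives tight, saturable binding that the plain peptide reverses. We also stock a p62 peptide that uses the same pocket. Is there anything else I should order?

You have what you need. Putting the dye on a competing partner such as p62 is useful when your own labeled peptide binds too weakly or will not stay dissolved. Your Nrf2 conjugate is soluble, tight and displaceable, and it reports the interaction you care about with fewer assumptions. Measure its dissociation constant, set Keap1 to give about half-maximal binding, and titrate each variant alongside unlabeled wild type and a nonbinding peptide. Fit the curves to a competition model, and go ahead with the Nrf2 tracer as planned.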